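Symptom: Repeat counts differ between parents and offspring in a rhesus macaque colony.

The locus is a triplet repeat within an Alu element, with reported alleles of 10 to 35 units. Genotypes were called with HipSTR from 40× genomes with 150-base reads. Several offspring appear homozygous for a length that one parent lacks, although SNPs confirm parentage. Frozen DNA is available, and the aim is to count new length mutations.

The Alu surrounding the repeat is the warning sign. Few reads cross a longer allele with enough flank to anchor them, and repetitive flanks leave fewer still. At such a human locus, standard callers can disagree with long-read amplicons in most carriers of longer normal alleles. The macaque rate may differ, but these apparent mutations could be missed alleles.

Remedy: Remeasure every parent and offspring, including those whose calls look consistent, since a missed allele can pass for a clean homozygote.

1. Keep the genomes for tracing SNP haplotypes.
2. Run long-range PCR from unique sequence outside the Alu, and note gel sizes.
3. Sequence purified products to about 3,000 nanopore reads through the repeat per animal. The minimum depth is unknown.
4. Use one basecalling model, and genotype in TRGT with fixed boundaries.
5. Inspect reads behind each apparent mutation, because PCR stutters and favors shorter alleles.
6. Size a subset by capillary fragment analysis before trusting single-unit changes. Nanopore counts can carry offsets that depth does not remove.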